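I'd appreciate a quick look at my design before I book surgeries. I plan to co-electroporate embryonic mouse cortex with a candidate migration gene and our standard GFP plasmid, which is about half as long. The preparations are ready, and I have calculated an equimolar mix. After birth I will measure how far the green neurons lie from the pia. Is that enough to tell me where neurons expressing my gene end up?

In mixed electroporations, the larger plasmid skews toward late-born, superficial neurons, while the smaller also marks earlier, deeper ones, contrary to what dilution predicts. Faster DNA probably gets farther into the progenitor zone. Your deepest green cells may consequently lack your gene, despite equal copy numbers.

Rebuild the GFP plasmid to match your construct's length, then compare uncut preparations for similar supercoiling. Since this rests on few animals, first pilot two colors at that length and confirm that their depths coincide within each brain before trusting GFP alone.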